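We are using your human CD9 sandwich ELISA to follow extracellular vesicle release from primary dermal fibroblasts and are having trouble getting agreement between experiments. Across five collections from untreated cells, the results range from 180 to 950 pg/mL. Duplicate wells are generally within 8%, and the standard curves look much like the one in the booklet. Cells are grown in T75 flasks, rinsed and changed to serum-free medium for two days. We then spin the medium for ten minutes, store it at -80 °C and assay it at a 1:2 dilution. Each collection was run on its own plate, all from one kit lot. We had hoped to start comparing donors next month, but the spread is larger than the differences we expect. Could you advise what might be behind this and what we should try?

The most likely source is variation between the cultures at collection. Your duplicates and standard curves suggest that the assay is working well, whereas fibroblast vesicle output depends on cell number, confluence, passage and how well the cells tolerate two days without serum. Seed a fixed number within a narrow passage range, start at about 80% confluence and use the same medium volume and collection time. Count the cells and check viability at harvest, then report CD9 per million cells. If viability is below about 90 to 95%, shorten the collection to 24 hours.

Next is sample preparation. A single spin can leave CD9-bearing debris, which fragments on freezing. Spin at 300 g for 10 minutes, then at 2,000 g for 20 minutes, staying clear of the pellets, and freeze single-use aliquots in low-binding tubes. Rinse the cells twice in a consistent way too, as residual serum vesicles can contribute if the antibodies recognise bovine CD9. Assaying fresh and serum-containing medium will check that.

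Plate-to-plate variation is unlikely to explain a fivefold range, but it is the quickest thing to rule out. Run retained aliquots of all five collections on one plate, at 1:2, 1:4 and 1:8. If the spread remains, it arose in culture or preparation. If it disappears, look at standard reconstitution and incubation conditions. If the dilution-corrected values disagree, use a dilution in the range where they level off.

Before comparing donors, collect from three parallel flasks on three occasions with the tightened protocol. Variation of around 20% or less would be a reasonable target, and will tell you how many replicates you need. For the study itself, grow donors side by side at matched passage, assay them together and include a pooled medium control on every plate. If the spread stays large, express each donor relative to a reference culture grown in the same batch.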